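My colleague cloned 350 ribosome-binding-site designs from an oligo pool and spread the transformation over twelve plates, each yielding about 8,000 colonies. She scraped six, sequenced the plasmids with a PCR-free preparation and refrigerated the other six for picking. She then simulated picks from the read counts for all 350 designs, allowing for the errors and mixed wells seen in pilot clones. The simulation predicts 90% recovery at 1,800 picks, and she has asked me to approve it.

Check first which material supplied the frequencies. Counts taken from amplicons can greatly overstate recovery, because subsequent cloning may deplete designs beyond the reach of extra picking. Her counts came from roughly 48,000 colonies of the very transformation she will pick, so no cloning step lies between measurement and sampling. Whatever skew occurred is already in her simulation, along with imperfect and mixed clones. The forecast needs no further discount. She should go ahead with the 1,800 picks, tallying distinct perfect designs as the batches come back.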